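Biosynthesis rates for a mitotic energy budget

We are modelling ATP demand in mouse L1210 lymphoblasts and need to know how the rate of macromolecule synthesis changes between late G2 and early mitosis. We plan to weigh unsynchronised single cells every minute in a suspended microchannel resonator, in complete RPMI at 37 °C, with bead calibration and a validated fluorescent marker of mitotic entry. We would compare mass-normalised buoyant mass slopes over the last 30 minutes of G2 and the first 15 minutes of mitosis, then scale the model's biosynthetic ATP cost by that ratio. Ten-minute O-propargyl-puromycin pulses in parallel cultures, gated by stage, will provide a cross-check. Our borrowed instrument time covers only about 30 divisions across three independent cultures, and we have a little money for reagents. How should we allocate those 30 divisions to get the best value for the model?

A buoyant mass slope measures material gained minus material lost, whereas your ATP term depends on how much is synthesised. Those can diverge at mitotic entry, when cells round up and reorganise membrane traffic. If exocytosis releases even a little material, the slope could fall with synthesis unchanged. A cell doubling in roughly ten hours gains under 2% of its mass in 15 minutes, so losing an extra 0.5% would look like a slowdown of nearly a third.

The same arithmetic applies to anything gained without being synthesised. A burst of export is only a possibility, which I would note in the model, whereas cells routinely swell in exactly your window. What comes in with the water? Osmotic swelling needs solutes, probably ions, and these have buoyant mass. A net gain of a few tenths of a percent could pass for a substantial rise in synthesis. More untreated cells would only measure that bias more precisely, and a parallel rise in puromycin labelling would not show how much of the added mass was polymer.

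I would therefore give 15 divisions to vehicle and 15 to EIPA, which blocks sodium/proton exchange and should limit swelling, interleaving five of each per culture. Use the inhibited mitosis to G2 ratio for the model, with the gap between arms estimating the contribution from swelling. Away from the resonator, verify that the dose really prevents the volume increase. Also run the puromycin pulses with and without EIPA, because if translation falls too, the comparison cannot separate the two effects.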